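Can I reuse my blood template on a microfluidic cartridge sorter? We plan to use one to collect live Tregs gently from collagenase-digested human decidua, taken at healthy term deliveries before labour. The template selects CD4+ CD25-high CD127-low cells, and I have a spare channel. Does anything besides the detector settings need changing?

Any sorter collects only what its gates admit, and in digested term decidua some Tregs express CD127. Your template rejects those above the cutoff, however pure the output looks.

Put CD26 in the spare channel. Because labs report different outcomes, stain a test aliquot for CD4, CD25, CD26 and CD127, followed by fixation and FOXP3/Helios staining. Using identical CD25-high boundaries, compare CD26-low with CD127-low for purity and for the share of all double-positive CD4+ cells retained. Build your starting template around CD25-high CD26-low Tregs and CD25-low/intermediate conventional cells.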